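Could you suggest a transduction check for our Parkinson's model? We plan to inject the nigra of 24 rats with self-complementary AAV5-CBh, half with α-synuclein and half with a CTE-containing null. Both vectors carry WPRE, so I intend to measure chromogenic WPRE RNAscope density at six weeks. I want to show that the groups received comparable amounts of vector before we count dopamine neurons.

Expect your null to stain more weakly, as it does even at 1.5 times the dose. The cause is unresolved, so density alone cannot show underdelivery.

Match the stocks by droplet digital PCR, confirming that replicate dilutions agree. In sections, check that signal covers the nigra. Because coverage could miss a weak preparation, inject a few extra rats with each vector and compare WPRE signal with tissue vector DNA before degeneration starts. If null DNA is lower, investigate the lot and injections. If DNA is equal despite weaker staining, keep the dose and report delivery using coverage and DNA.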